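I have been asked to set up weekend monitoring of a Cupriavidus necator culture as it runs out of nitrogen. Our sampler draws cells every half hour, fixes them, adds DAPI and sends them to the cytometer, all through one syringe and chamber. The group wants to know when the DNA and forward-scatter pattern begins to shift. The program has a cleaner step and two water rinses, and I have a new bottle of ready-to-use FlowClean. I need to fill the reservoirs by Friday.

I should fill the cleaner reservoir with 1% FlowClean, which is 10 mL plus 990 mL of ultrapure water. After each measurement it must reach everything the sample touched, including the cytometer connection, and both ultrapure rinses must follow the same route.

Pouring it in neat would be easier, but would remove cells little better than water. Worse, neat and 10% cleaner can distort DAPI patterns, probably through protease and detergent left behind during staining. I could end up blaming nitrogen limitation for something my wash did.

The support for 1% covers few species and one setup, so I will check ours. After three to four hours of settling time, I will alternate culture and water through the full workflow for about ten pairs. Percent carryover is 100 × blank concentration / preceding culture concentration. I expect around 1–4%, and I won't chase 0.1%.

I will also compare patterns with water-only washing and hand-stained aliquots, since clean blanks cannot show that cells are unharmed. I want the weakest wash that gets carryover near its minimum while leaving patterns within replicate variation.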